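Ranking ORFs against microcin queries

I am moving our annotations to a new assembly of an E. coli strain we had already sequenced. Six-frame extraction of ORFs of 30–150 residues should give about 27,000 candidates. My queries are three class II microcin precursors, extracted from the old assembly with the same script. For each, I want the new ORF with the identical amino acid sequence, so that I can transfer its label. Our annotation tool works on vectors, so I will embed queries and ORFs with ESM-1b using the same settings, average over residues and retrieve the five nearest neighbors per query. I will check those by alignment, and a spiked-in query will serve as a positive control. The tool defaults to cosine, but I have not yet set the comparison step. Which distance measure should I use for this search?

Because you want identical amino acid sequences, the choice of distance hardly matters. The same sequence passed through the same model with the same settings should give the same vector, apart from tiny numerical differences. Its cosine distance and Euclidean distance from the query will both be essentially zero, so it should rank first under either.

Averaging over residues does more than produce a vector of fixed size. It also discards positional detail, and short peptides with similar composition may end up close together. Microcin precursors share leader features and tend to be rich in glycine and alanine, so that could matter if you were hunting distant homologs. Here, a merely similar ORF would have to beat an essentially perfect match. Cosine also ignores vector length, but it is very unlikely that a different peptide would point in exactly the same direction. Keeping five neighbors and aligning them covers near ties, even among 27,000 candidates.

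The extraction script decides where each ORF begins and whether a stop symbol is retained, so different conventions could turn one gene into two different inputs. You used the same script for both assemblies, which removes that concern wherever the underlying DNA is unchanged. Your sequences are also far below the ESM-1b length limit, so truncation is not an issue. Padding could alter an average if the tool handled it badly, but a spiked-in query embedded along with the candidates should expose a problem of that kind.

If the spike comes back at essentially zero distance and a query has no identical ORF among its hits, the likely explanation is a difference between the assemblies, such as a corrected base or a contig break. Changing the metric would not recover a sequence that is absent, and your alignments will keep you from mistaking the nearest remaining ORF for an exact match.

Keep the cosine default and go ahead as planned, transferring each label when the alignment shows complete identity over the full length of both sequences. I am very confident that this will find the matches if they are there.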